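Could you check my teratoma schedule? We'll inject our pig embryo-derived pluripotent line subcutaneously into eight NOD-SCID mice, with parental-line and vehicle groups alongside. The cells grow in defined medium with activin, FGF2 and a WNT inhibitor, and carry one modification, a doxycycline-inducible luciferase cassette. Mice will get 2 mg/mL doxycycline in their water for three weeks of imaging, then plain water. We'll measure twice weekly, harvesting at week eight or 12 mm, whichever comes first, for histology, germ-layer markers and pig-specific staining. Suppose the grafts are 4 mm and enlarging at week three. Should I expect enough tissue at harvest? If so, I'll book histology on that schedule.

A graft measuring 4 mm across holds roughly 34 cubic millimetres if it is approximately spherical. Even that would provide many sections for routine staining, germ-layer markers and pig-specific detection. Yours would be enlarging with five weeks still available, so the main question is whether anything should reverse that trend.

The one scheduled change at week three is doxycycline withdrawal. That would matter if the cells depended on inducible reprogramming or survival factors. Here they are embryo-derived, and the only cassette controls luciferase. Plain water should therefore extinguish the reporter without removing anything that sustains growth. Size measurements and pig-specific staining do not depend on that reporter, and the parental group already provides a comparison for effects of the modification.

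What about losing activin, FGF2 and the WNT inhibitor? The cells leave that medium at injection, and release from those conditions allows the differentiation you want. A graft enlarging three weeks later has already passed through the transition. Late rejection is also unlikely in NOD-SCID mice, which lack functional T and B cells, and residual innate immunity would evidently not have prevented establishment.

Could the lump merely be injected material or inflammation? Those generally stay stable or subside, so continued enlargement, read against the vehicle group, favours living graft. Size cannot promise all three germ layers, and some growth may be cystic, but those are matters for the planned histology.

Timing remains somewhat uncertain. Going from 4 to 12 mm means a 27-fold increase in volume, or nearly five doublings. Grafts doubling about weekly would reach the limit near week eight. Faster ones would be caught by twice-weekly measurement and could wait as fixed, embedded blocks. A much slower graft reaching only 6 mm would still have more than tripled its volume.

Yes, on that week-three observation you should expect enough tissue. Book histology on the schedule you have.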